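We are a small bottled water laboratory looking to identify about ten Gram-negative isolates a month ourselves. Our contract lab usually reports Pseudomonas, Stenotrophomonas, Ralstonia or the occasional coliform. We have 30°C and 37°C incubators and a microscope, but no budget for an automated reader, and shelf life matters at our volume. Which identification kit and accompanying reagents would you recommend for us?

I'd use bioMérieux API 20 NE, which is read by eye, runs at 30°C and suits your mostly non-fermenting isolates. A 25-strip box will last about two months with controls.

1. Order James reagent, NIT 1, NIT 2, zinc dust, mineral oil, 2 mL saline ampoules, a 0.5 McFarland standard and APIweb access. AUX medium comes with the strips.
2. Add Gram stain reagents, tryptone soya agar and dry oxidase strips, which keep better than solution.
3. Inoculate from a fresh, pure culture at 0.5 McFarland and read at 24 hours, then at 48 if required.
4. Check each lot with a reference strain such as P. aeruginosa ATCC 27853.

Coliforms need API 20 E at 37°C, plus TDA, VP 1 and VP 2 reagents, so sending out the occasional one is probably cheaper. Screen oxidase-negative isolates for glucose fermentation first, because Stenotrophomonas is often oxidase-negative too but doesn't ferment.

Oxidase results for S. maltophilia can vary by brand, which might change the identification because oxidase counts in the profile. Try two brands on several confirmed isolates from your contract lab, and prefer one that reads them negative while still detecting P. aeruginosa. Some strains really are positive, so accept positives when both agree.

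RapID NF Plus is a good alternative if four-hour results matter, though it needs a heavier inoculum. Both kits can confuse Ralstonia with Burkholderia and struggle with environmental Pseudomonas species, so have your contract lab confirm doubtful profiles and anything affecting product release, especially P. aeruginosa.

Opened reagents will expire before your strips do, some within a month, so date the ampoules and ask for long-dated stock when ordering.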